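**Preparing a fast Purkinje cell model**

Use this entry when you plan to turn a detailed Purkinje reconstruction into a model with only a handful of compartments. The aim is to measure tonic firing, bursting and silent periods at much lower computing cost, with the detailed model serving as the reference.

1. Collapse the tree to three cylinders and insert a long, thin compartment with active dendritic properties between them and the soma. Collapse alone shortens dendrites and removes tonic firing, even with added load.
2. Start at 400 µm long and 3 µm across for 250 Ω·cm. Tune at your own resistivity, because suitable length depends on it.
3. Lengthen for missing tonic firing. Search both ways for missing bursts, since dendrites may be too short or too long.
4. Refit potassium accumulation to match tonic duration, and accept the model when every reference mode appears.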